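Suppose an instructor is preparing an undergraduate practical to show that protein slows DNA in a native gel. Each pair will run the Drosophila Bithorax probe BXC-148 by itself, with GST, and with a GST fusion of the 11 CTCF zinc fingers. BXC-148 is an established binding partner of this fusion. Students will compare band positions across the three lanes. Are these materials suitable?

**1. What would a quick verdict of "unsuitable" get wrong?**

It would apply a rule for screening to a demonstration. The CTCF fingers do miss some Bithorax sites that a matching mass of full-length fusion binds. When untested fragments are being sorted into binders and nonbinders, one therefore uses the whole protein and regards blanks from the fingers as unresolved.

**2. Which fact removes that concern here?**

The only probe is one that the fingers are already known to bind. Nobody will reject a candidate site or use this probe's success to vouch for negatives elsewhere. A pair who see no shift should check their pipetting, protein and gel.

**3. How should the class proceed?**

Students should incubate the three mixtures for 15 minutes at room temperature, separate them on a cold native gel, and look for a slower band found only with the fusion. That band demonstrates binding in vitro, which is all the lesson needs, since occupancy in cells is a question for ChIP. The instructor should run the practical with the fingers as planned.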